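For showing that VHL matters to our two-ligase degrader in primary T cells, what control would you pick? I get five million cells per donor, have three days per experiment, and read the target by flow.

I'd use your unchanged degrader with and without excess VH298 to block VHL. It needs no cell manipulation, which suits your three days. The usual control, the cis-hydroxyproline epimer, can mislead here. It still degrades through the other ligase and may reach higher levels inside cells, so it can match or beat the parent even when VHL matters.

For each of at least three donors, I'd do the following:

- Plate 100,000 cells per well in round-bottom 96-well plates. Keep activation consistent, since it can change both target and ligase levels.
- Compare the parent with and without VH298 at eight half-log doses, roughly 0.3 nM to 1 µM, in duplicate. Read at about four hours, and at the top of that range watch for a hook effect.
- Use 50 µM VH298 from an hour beforehand and throughout. Include VH298 alone, because it stabilizes HIF, and confirm blockade with a known VHL-only degrader.
- Include DMSO, a viability dye and a fluorescence-minus-one control. Compare background-subtracted median fluorescence in live singlets, paired by donor.

That takes about five million cells, so use 50,000 per well to leave spares or add an overnight time point.

VHL contributes if VH298 makes the parent less potent or its degradation shallower. Expect partial rescue, because the second ligase still works. For the same reason, matching curves at a late time or saturating dose can hide a real contribution. If they overlap throughout despite confirmed blockade, block the other ligase (10 µM pomalidomide if it's cereblon, with its own control for Ikaros and Aiolos effects). Degradation that persists until you also add VH298 shows VHL is sufficient but redundant.

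If you have the epimer, VH298 should have no effect on it, which makes a useful specificity check. Any exposure difference depends on the compound pair, so compare both with VHL blocked, where well-matched compounds should overlay. VHL knockout gives stronger genetic evidence, but editing and protein turnover won't fit comfortably into three days, so save it for expanded T cells or Jurkats.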